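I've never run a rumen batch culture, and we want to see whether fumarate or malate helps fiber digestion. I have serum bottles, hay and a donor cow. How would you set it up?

Compare hay alone with disodium fumarate or malate at 5 and 10 mM.

1. Weigh 0.5 g hay, ground to 1 mm, into 120 mL bottles. Prepare four per treatment per timepoint, plus hay-free blanks.
2. Add treatments and 40 mL Goering and Van Soest buffer, reduced, warmed and gassed with CO2 to pH 6.8.
3. Collect rumen contents before feeding into a warmed thermos. Strain through cheesecloth under CO2 and add 10 mL per bottle within 30 minutes.
4. Crimp and incubate at 39 °C, measuring and venting gas at 2, 4, 8, 12, 24 and 48 hours.
5. Chill bottles at 24 and 48 hours, then measure pH, volatile fatty acids and residual neutral detergent fiber (NDF).

Repeat on three days. Judge by blank-corrected NDF disappearance, since both additives yield gas themselves.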